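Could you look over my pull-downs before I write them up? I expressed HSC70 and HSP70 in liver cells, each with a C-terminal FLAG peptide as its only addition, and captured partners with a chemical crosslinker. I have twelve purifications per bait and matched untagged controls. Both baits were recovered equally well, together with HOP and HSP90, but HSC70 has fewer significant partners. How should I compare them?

A hasty verdict would wrongly blame the shorter list on construct design and send you back to cloning. That suspicion belongs to baits fused to wild-type ubiquitin, where HSC70 can lose almost everything, probably through K48-linked degradation, and K48R is the remedy. Your only addition is FLAG, so there is no fused ubiquitin to mutate. Keep your constructs. Normalize the bait samples to recovered chaperone, then test proteins enriched over untagged controls directly between baits at a 5% false discovery rate. Report reproducible differences as candidate preferences.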